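How can something earn a high score without deserving it? Consider cages that infer rodent sleep from immobility and regular breathing. They exaggerate sleep more under some drugs than others, probably because a sedated animal can meet both criteria while awake.

Or consider brain-image smoothing that stops at anatomical borders. It pools fewer voxels than ordinary smoothing of the same width, so an accuracy measure that dislikes blur may favour it simply for being gentler. In each case, a side characteristic earns points.

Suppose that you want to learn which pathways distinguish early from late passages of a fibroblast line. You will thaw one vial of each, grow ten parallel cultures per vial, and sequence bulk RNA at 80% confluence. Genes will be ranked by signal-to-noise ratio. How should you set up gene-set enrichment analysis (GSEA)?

A difference divided by its spread awards points for small spread, so collections with precisely measured members gain an advantage.

| Score | Intended property | Side characteristic |
|---|---|---|
| Cage reading | Sleep | Quiet waking, probably |
| Image accuracy | Anatomical benefit | Less averaging |
| Signal-to-noise | Expression change | High read count |

Count matters particularly when replicates have low dispersion, as parallel cultures often do. Sample permutation then compares sets containing a few extreme scores with a null containing none, and could wrongly implicate pathways in passaging.

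Let the data choose the test. Estimate dispersions from raw counts in edgeR, then boxplot scores from normalized counts in 1,000-gene bins of increasing abundance. Ignore widening below a few tens of reads. An otherwise flat plot, with dispersions mostly over 0.1, permits sample permutation. Continued widening calls for preranked GSEA with gene-set permutation and the classic statistic, followed by camera to allow for gene correlation.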